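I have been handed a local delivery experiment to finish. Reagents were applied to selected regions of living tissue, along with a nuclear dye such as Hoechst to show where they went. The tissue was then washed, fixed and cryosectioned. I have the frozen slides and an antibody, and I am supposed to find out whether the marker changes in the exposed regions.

My first buffer wash could erase the map. Even after fixation, wetting can spread this dye to all nuclei, so a quick preview in PBS is no protection. I will thaw the slides sealed with desiccant, air-dry them away from light, and photograph them bare and dry. Once the pattern is recorded, I can immunostain, register the images by tissue landmarks, and measure the marker in regions drawn on the dry photograph. Nobody has given me a rate for this qualitatively observed effect, so I will also photograph a spare before and after wetting.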